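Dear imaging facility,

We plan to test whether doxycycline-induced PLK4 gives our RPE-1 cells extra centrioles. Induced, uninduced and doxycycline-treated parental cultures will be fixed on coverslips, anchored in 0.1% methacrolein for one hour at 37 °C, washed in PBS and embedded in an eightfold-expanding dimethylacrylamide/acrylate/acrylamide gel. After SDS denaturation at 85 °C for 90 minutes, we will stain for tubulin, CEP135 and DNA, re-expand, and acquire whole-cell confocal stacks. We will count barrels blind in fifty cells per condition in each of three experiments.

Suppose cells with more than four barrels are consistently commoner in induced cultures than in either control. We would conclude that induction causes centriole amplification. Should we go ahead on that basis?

The first question is whether individual barrels will be countable. A centriole is roughly 0.2 µm wide and 0.45 µm long, becoming about 1.6 by 3.6 µm after eightfold expansion. Confocal resolution is roughly 0.25 µm laterally and under 1 µm axially, so even procentrioles crowded around one parent should separate. A moderate shortfall in expansion would leave ample margin.

Expansion also spreads material through about 500 times the volume, which could weaken the signal. However, each barrel contains thousands of tubulin molecules, and staining after denaturation improves antibody access. CEP135 helps distinguish barrels from other microtubule structures. Very short procentrioles could be missed, but that would tend to understate amplification. Poor anchoring or damage during denaturation should affect all three conditions and is unlikely to create extra barrels only after induction.

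Imaging depth could run out. A spread cell roughly 5 to 10 µm thick becomes 40 to 80 µm, and a rounded mitotic cell perhaps 160 µm. Both fit within the roughly 300 µm working distance of many water-immersion objectives, so whole-cell stacks are realistic.

Biologically, normal cells carry two centrioles in G1 and four after duplication, so a simple shift towards S or G2 would not cross the threshold. Failed cytokinesis could raise counts, but that would be a route to amplification, and the proposed conclusion does not specify a mechanism. The DNA stain would also reveal obvious binucleation. Treated parental cells account for doxycycline itself, while leaky expression in uninduced cells would narrow the difference.

None of these risks seems likely to produce a misleading positive result. Go ahead as planned: a consistent excess over both controls would support, with high confidence, the conclusion that induction causes centriole amplification.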